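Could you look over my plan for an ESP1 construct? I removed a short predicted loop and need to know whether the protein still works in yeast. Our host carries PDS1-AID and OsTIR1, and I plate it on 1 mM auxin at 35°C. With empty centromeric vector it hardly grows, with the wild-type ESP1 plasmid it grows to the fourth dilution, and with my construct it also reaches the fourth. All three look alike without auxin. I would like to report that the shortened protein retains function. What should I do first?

A hasty report would say that the loop is entirely dispensable, when one plate shows only that the construct supplies function alongside chromosomal ESP1. Your basic reading, however, is right.

Better growth can signal a weaker allele when partial securin depletion leaves cells suffering from too much separase activity. In such cells, an additional wild-type copy makes growth worse. Your wild-type plasmid rescues, so under your conditions the cells are short of working separase. You can treat this as an ordinary rescue experiment.

1. Sequence the construct, and confirm that it shares its promoter and backbone with the wild-type plasmid. Otherwise a difference in expression could conceal a defect.
2. Pick at least three independent transformants for each plasmid, including the vector, so that a chance suppressor cannot decide the result.
3. Grow them in selective medium without auxin, adjust them to equal density and prepare tenfold dilutions.
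4. Spot them on selective plates containing either 1 mm-depth-matched agar with solvent alone or the same agar with 1 mM auxin, and incubate at 35°C. Keep both controls on every plate, because the response could change with temperature or the extent of depletion.
5. Photograph the plates before the spots saturate, comparing colony size as well as the last dilution that grows.
6. Score reproducible growth above the vector as retained function. If the construct matches wild type, say that this assay detects no defect.

If the repeats agree with your first plate, write that the shortened protein rescues as well as wild-type Esp1 under these conditions. That statement concerns function in cells and does not imply an identical catalytic rate. Should you later want to claim that the loop is unnecessary for viability, make the construct the only copy of ESP1 and check that the cells still grow.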